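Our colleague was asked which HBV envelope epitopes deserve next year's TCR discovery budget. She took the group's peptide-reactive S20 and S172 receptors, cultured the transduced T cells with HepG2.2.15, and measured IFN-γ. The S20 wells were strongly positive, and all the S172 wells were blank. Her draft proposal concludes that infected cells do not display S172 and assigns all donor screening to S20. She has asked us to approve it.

This proposal could abandon a usable epitope. S172 receptors can miss HepG2.2.15 yet recognize infected HepaRG carrying HLA-A2. Low envelope with modest avidity may be responsible, possibly alongside cell background, although evidence is limited. S20 responses cannot vouch for S172. Before allocating money, retest on envelope-rich HepG2-SML and S-transfected HLA-A2-positive HeLa, each with an antigen-negative counterpart. Treat a blank as meaningful only where another S172 receptor responds specifically. If any candidate responds, keep S172 in the budget pending confirmation on infected liver cells.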